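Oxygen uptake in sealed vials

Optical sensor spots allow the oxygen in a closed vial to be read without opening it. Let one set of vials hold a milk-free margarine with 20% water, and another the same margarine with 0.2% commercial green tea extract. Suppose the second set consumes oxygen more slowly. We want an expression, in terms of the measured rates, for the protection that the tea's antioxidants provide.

Simply subtracting the rates credits the antioxidants with two changes. In such margarine, a commercial tea extract at this dose lowers water-phase pH from nearly 8 to just above 4, which catechins alone cannot do.

Call the rates P for plain, E for extract, and M for extract-free margarine at the extract's pH. Then

P − E = (P − M) + (M − E).

The first bracket is acidity's contribution, whose size is unsettled. The second is protection at equal pH. So measure your extract's pH in process water at 10 g/L (2 g per 0.2 L), adjust an extract-free batch to match, and report M − E.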